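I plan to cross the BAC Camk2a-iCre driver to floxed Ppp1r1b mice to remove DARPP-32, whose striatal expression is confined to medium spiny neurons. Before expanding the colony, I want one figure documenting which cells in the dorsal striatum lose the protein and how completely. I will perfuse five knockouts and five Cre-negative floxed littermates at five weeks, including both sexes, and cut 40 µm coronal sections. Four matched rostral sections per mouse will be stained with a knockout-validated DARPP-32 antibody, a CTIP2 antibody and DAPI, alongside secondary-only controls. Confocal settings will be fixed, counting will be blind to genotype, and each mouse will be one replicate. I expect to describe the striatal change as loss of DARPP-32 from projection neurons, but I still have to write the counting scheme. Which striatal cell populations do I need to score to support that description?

DARPP-32 in the striatum is confined to medium spiny neurons, and those are the projection neurons, so they are the only cells there with any protein to lose. Cre might also be active in some interneurons, but deleting a gene they do not express would not change my description. Staining for cholinergic cells, parvalbumin cells or glia would only document populations that were negative to begin with.

What I do need is a way to recognise a projection neuron once its DARPP-32 has gone. Strong nuclear CTIP2 provides that, and I have no particular reason to expect it to depend on DARPP-32. The littermates will show how closely the two markers coincide. If the knockout did remove cells or their CTIP2, I would expect a lower density of labelled nuclei in the same counts.

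Incomplete recombination is plausible at five weeks, since Camk2a activity rises after birth and transgenes can be mosaic. But that would appear as CTIP2 cells retaining DARPP-32, which is exactly what the figure measures. Those cells could be unevenly divided between the direct and indirect pathways, yet I am not claiming equal or selective loss in either, so I do not need D1 and D2 markers.

Could staining mislead me? The antibody is validated against knockout tissue, the secondary-only sections show background, and fixed settings with blind counting guard against a shifting threshold. Confocal sectioning should let me distinguish a positive cell body from the labelled processes around a negative one. My sections represent the rostral dorsal striatum at five weeks, which is what the figure will describe.

I am confident the planned stains are enough, so I will go ahead and score one population. I will select CTIP2-positive nuclei, classify each surrounding cell body as DARPP-32 positive or negative, and pool the four sections into one percentage per mouse. Plotting the five knockouts against the five controls will show how completely projection neurons lose the protein.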